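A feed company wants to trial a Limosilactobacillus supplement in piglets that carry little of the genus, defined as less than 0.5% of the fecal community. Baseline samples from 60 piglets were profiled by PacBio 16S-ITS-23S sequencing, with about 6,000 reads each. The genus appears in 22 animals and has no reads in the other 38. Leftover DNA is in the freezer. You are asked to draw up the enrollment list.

**1. Do the 38 negatives qualify, given that 3/6,000 is only 0.05%?**

Their eligibility is unknown. The 95% ceiling for N reads is about 3/(N × r), where r is recovery relative to the community. In this workflow r can approach zero, so a genus at 10% or more can leave no reads. No modest safety factor covers that.

**2. Don't the 22 positives show that recovery is adequate?**

They do not, because a genus can be detected in one animal and missed in another, which may carry different strains. You could enroll heavily colonized piglets as low carriers.

**3. How should you build the list?**

Run genus-specific and total bacterial qPCR on all 60 extracts, using different primers, known positives and extraction blanks. A signal clearly above the blanks overturns a sequencing zero. Enroll a piglet if its measured share of 16S copies, or the validated detection limit for a negative, is below 0.5%. Evidence on such dropout is limited and differs between labs, so also check your workflow with a mock community of pig strains.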